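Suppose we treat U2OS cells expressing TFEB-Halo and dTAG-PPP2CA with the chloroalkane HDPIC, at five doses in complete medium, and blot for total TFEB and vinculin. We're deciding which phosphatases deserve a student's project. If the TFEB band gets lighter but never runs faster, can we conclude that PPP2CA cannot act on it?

You would be judging an enzyme through a single means of delivering it. A negative result then belongs to the whole assembly, since the connector may hold the partners badly or harm the substrate. Here the connector is HDPIC with its two tags, and its failure could cost you a useful phosphatase.

In fact, fading without shifting is what chloroalkane bridges do to TFEB-Halo: they deplete it without detectable dephosphorylation. Destabilisation and awkward geometry are possible explanations, neither confirmed. Yet PPP2CA shifts overexpressed TFEB within 15–30 minutes when joined non-covalently through bromoTAG and dTAG.

Each substrate needs its own tested tag pair, so replace Halo with bromoTAG and start with BDPIC at 100 nM for two hours. Include inactive H118Q and dTAG-only lines at matching expression, and look for a shift confined to compound-treated cells with the active enzyme.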